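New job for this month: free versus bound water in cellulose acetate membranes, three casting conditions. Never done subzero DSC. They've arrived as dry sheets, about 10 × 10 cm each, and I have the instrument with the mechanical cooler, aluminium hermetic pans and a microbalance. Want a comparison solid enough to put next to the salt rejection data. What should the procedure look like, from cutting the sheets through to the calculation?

Hydrate the membranes fully, measure freezable water from the ice melt, and get bound (nonfreezing) water by subtracting that from each pan's total. Punch discs from across each sheet, enough for five pans per condition, and soak them in deionised water for at least 48 hours, changing it to remove any preservative. Follow a larger offcut until its blotted weight is steady. Copy any pretreatment used for the rejection tests, since drying can permanently collapse pores.

Weigh each pan with its lid. Blot the discs briefly on damp filter paper, stack 5 to 10 mg flat, seal within about 30 seconds and reweigh. Practise this first, because surface water counts as free water and blotting will probably be your main source of scatter.

With dry nitrogen purging, calibrate with indium and run 2 to 3 mg of pure water, expecting a melting onset near 0 °C and about 334 J/g. Cool samples at 5 °C/min to −60 °C, hold for 10 minutes, and heat at 2 °C/min to 25 °C, mixing up the run order. Integrate the whole melt, including any shoulder below zero, with a consistent baseline. Don't use the freezing peak, which varies with supercooling.

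Reweigh afterwards and reject pans that leaked. Then pierce the lids and vacuum dry at about 80 °C to constant mass. Total water is wet mass minus dry mass, freezable water is melt energy divided by 334 J/g, and nonfreezing water is the difference. For example, 4 mg of polymer with 4 mg of water and a 1.00 J melt has 3 mg freezable and 1 mg nonfreezing, or 0.25 g/g dry polymer.

Report all three per gram of dry polymer, with standard deviations. If scatter hides the differences, run five or six water contents and extrapolate melt energy per dry gram to zero, which gives nonfreezing water without assuming an enthalpy. Bear in mind that DSC averages the whole thickness, while rejection in asymmetric membranes depends on the thin skin.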